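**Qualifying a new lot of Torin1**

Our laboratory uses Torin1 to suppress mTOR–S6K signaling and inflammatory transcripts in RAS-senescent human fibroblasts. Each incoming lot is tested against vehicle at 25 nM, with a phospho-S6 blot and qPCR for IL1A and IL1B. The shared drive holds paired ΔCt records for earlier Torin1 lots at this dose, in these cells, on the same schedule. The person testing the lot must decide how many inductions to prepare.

1. Take the expected reduction r directly from our records, because compound and endpoints match. Borrowing would overstate the effect of the S6K inhibitor LY2584702, which suppresses phospho-S6 with little cytokine change, but here Torin1 data predict Torin1.
2. Calculate δ = −log2(1 − r), because qPCR reports cycles.
3. Prepare 9.5(s/δ)² + 3 split inductions, where s is the recorded standard deviation of paired differences. This provides 80% power at two-sided α = 0.025 per gene.
4. Compare the response with earlier lots, since a sound lot should behave similarly.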